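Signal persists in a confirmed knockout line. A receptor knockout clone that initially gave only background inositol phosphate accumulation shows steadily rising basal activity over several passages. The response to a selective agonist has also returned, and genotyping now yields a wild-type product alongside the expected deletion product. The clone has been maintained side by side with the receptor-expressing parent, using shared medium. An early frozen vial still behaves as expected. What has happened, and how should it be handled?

The clone has almost certainly been contaminated with parental cells, probably through the shared medium or handling. A true deletion cannot revert, and a growing parental population explains the wild-type band, agonist response and rising basal signal. Residual unedited cells from cloning are less likely, and STR profiling won't distinguish either from the knockout.

Discard the culture and shared reagents, and restart from the early vial. Genotype it with a primer inside the deletion, check the agonist response and mycoplasma status, then bank it. If wild-type product appears with clean no-template controls, or returns despite separate handling, reclone from single cells.

Use dedicated bottles, handle the knockout first, and limit passages. Genotype intervening stocks to date the contamination, and repeat experiments done since the last clean one.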